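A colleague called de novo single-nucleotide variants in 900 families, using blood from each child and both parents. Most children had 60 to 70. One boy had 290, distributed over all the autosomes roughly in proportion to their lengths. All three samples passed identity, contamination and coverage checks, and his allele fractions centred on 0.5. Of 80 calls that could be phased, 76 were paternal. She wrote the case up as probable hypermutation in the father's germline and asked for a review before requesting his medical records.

A count this high can mislead when a parent's blood is dominated by a clone that has lost part of a chromosome. Variants inherited from the lost haplotype are then missed in the parent and called as new in the child. Such calls are confined to the lost segment, however, and this boy's calls cover the autosomes in proportion to length. A regional loss cannot produce that, so her reading is the right one. There is nothing to mask and no reason to request a second parental tissue.

The work should continue in the ordinary way.

1. Document the excess. Using the trios that passed quality control, fit a negative binomial regression with an identity link: expected count = b0 + b1 × paternal age + b2 × maternal age. Test his studentized residual against a t distribution with N − 3 degrees of freedom at P < 0.05/N. If all 900 trios are retained, that means 897 degrees of freedom and a threshold of about 0.000056.

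2. Report the parent of origin. Fathers normally contribute about 77% of new mutations, so a binomial test should compare 76 of 80 with 0.77. His share of 95% is well above that baseline.

3. Show the allele fractions. Mutations arising after fertilization, including those in a clone in the boy's own blood, would tend to phase evenly between the parents and give an excess of fractions below 0.4. His calls show neither feature.

4. Seek the cause. Examine the mutational signatures, check the father's genome for biallelic defects in DNA repair genes, and find out whether he had chemotherapy before the conception.

The conclusion of probable paternal germline hypermutation can stand as written, and she should go ahead with the records request.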